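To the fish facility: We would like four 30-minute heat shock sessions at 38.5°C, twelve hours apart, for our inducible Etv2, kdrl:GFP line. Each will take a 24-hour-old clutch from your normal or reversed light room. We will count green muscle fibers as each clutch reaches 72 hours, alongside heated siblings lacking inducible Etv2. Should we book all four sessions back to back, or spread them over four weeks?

Your heated siblings already cover the familiar objection that heat itself might change the reporter. The timetable did make us pause, because repeating a stimulus can undo what a single application achieves. An embryo given four Etv2 inductions twelve hours apart ends up with essentially none of the ectopic kdrl:GFP seen after one.

That requires exposure to build up in the same animal. Since every session takes a clutch that is then 24 hours old, each of your embryos is heated only once, within the roughly 22-to-30-hour period when fast muscle responds. Waiting a week between clutches would change nothing about that exposure.

Book the sessions back to back and finish sooner. We will run them as written, and you can reserve the microscope for 48 hours after each.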